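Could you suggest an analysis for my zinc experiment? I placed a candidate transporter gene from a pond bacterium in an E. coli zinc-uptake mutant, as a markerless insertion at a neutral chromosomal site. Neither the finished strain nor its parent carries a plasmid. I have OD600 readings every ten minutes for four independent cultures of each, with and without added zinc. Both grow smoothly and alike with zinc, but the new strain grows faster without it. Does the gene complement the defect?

A rushed report would call this protein a zinc transporter, when growth can establish only that it complements the defect. Your comparison with the parent is sound, however.

False rescue can arise when the reference strain carries an empty vector that harms it. Intact pBAD30, for instance, promotes lysis in GR536, a host carrying prophage ϕ80, and an irrelevant insert can relieve that lysis. Your gene is on the chromosome and your reference is already plasmid-free, so there is no vector damage for an insert to relieve. Go ahead with the ordinary analysis.

1. Subtract the medium blank and plot every culture. Average any technical wells, so that each independent culture counts once.

2. Fit the natural logarithm of OD600 against time during exponential growth, choosing the interval by the same rule throughout. The slope is the specific growth rate.

3. For each medium, subtract the parent's mean rate from the new strain's mean rate, and report the difference with a confidence interval.

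4. Test whether that advantage depends on zinc, using the strain-by-medium interaction in a two-way analysis of variance. Include starter culture as a random effect if each was split between the media. This comparison matters most, because it separates relief of zinc limitation from a general improvement in growth.

5. If the advantage is clear and specific to low zinc, as your description suggests, report that the gene complements the growth defect. Show the curves from both media alongside the rates.

6. If you also want to claim transport, measure zinc uptake directly in both strains.

You can answer the complementation question with the cultures you have already measured.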